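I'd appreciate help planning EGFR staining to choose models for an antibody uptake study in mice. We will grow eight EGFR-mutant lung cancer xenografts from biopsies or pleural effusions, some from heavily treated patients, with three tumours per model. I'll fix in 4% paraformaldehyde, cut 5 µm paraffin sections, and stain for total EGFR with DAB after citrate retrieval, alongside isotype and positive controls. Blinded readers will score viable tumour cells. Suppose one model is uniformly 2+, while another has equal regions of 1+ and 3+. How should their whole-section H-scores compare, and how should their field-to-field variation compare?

An H-score is a weighted average, so it discards the spatial pattern. Your uniform model scores 2 × 100 = 200, and the mixed model scores (1 × 50) + (3 × 50) = 200.

Their field-to-field variation will differ sharply. Fields in the uniform model should all lie near 200, apart from staining and reader noise. If fields are smaller than the patches, those in the mixed model will cluster near 100 and 300, giving a standard deviation of roughly 100. Fields straddling boundaries will reduce that spread.

Could the patchiness come from growth in mice or the donors' earlier treatment? It could, and that would matter if you were describing untreated human tumours. However, you are choosing xenografts for an uptake study in mice, so the expression in those xenografts is what your antibody will meet, whatever its origin.

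Report the percentage at each intensity and the spread across fields alongside the H-score for all three tumours per model. Choose the uniform model for consistent target levels, or the mixed one to see whether uptake follows local EGFR.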